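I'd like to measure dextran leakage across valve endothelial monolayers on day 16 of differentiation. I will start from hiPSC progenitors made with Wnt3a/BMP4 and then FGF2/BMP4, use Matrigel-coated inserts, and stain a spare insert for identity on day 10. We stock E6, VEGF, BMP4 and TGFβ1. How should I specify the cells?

Choose with the six days between staining and measurement in mind. Acquiring the right appearance is easier than sustaining a function, so appearance tends to flatter. In some ageing mutant flies, for instance, flight-muscle nerves look as extensive as ever while their synapses deteriorate.

Your spare insert could offer equally false comfort. Cells specified with all three of your factors can be largely PECAM1-positive on day 10 and mesenchymal by day 16, probably because BMP4 and TGFβ1 favour that conversion. You could end up attributing leakiness to endothelium that is no longer there.

Use just VEGF-165, at 100 ng/mL in E6. Seed day-4 progenitors at 100,000 cells/cm², with 10 µM Y27632 for one day, and feed every other day without lowering the VEGF through day 16. Experience with stability is mixed between labs, and this recipe doesn't guarantee a tight barrier, so stain the assayed inserts too, checking for continuous PECAM1 borders and nuclear NFATC1.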